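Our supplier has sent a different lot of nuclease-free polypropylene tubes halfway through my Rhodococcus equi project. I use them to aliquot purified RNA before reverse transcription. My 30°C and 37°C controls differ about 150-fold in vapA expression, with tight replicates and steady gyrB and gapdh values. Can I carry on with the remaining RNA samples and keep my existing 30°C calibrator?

Yes, carry on and keep the calibrator. A change of plastic lot matters when live R. equi are grown or held in the tubes, because some lots induce vapA at 30°C. Yours receive only purified RNA, so there are no cells to respond, and no comparison with glass is needed. Your controls also show the expected separation. Aliquot on ice, store at −80°C, and include your usual no-template and no-reverse-transcriptase controls. Then calculate efficiency-corrected expression against the same calibrator, normalizing to the geometric mean of your two reference genes.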